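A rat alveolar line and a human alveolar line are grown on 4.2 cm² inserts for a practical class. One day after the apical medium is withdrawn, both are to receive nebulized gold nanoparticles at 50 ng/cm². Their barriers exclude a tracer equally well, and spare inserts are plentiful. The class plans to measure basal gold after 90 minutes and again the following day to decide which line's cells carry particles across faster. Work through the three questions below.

Basal gold reflects passage through the liquid covering the cells as well as through the cells themselves, and that liquid can be several times deeper in one line than another.

**Question 1. What must be measured before dosing, and how?**

The class needs each line's surface liquid depth, which neither dose nor tracer exclusion reveals. They should withdraw medium consistently, note the time, and keep about ten inserts per line out of the tracer assay. When exposure is due, they collect the liquid from these without rinsing. Depth in µm is 10 × volume (µL) / area (cm²), summarized by its mean and standard deviation. A pipette cannot resolve less than about 10 µm, so thinner films call for confocal imaging or an upper limit.

**Question 2. Suppose, for practice, that the volumes are 6.3 and 23.1 µL, and nebulization adds 2.1 µL per insert. Are the exposures equal?**

They are not. The layers are 15 and 55 µm deep, rising to 20 and 60 µm with the mist. Concentration in µg/mL is 10 × dose (ng/cm²) / total depth (µm), giving 25 and about 8.3. Gold in the deeper layer is three times more dilute and has up to three times as far to travel, so identical cells could look slower at 90 minutes.

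**Question 3. How can the class distinguish a delay in the liquid from slow cells?**

They should first try several doses to confirm that theirs is quantifiable and lies where the fraction crossing does not depend on dose in either line. Straight after nebulizing, they wash the insert bottoms and replace the plates. At both times, they assay the surface liquid (two rinses), cells and basal medium separately, checking the total against empty-well deposits. Gold that lingers in the deeper layer, with basal values converging later, suggests a liquid effect. Since this mechanism has not been proven, they should alter the depth, recheck the barrier, and see whether the delay follows.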